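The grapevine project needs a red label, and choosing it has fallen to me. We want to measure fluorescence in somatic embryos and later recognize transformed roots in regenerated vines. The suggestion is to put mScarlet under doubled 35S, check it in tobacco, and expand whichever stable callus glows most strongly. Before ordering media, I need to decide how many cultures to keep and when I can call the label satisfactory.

I can call it satisfactory only after differentiation. Tobacco will tell me that the construct makes a fluorescent product, and callus will tell me that it works in callus. We need embryos and roots.

Cotton is my reason for caring. In YZ1 with pK7WG2.0 and doubled 35S, G3GFP matches sfGFP and Clover in callus but is pale in four-month embryos, where they stay bright. Among the reds, mRuby2 goes from rather weak to barely detectable, while tdTomato and mCherry remain useful. I cannot carry those rankings over to grapevine, and they don't cover mScarlet, but they give me a sensible reference.

First, I will put mScarlet and tdTomato into the same vector with the same promoter. We aren't making a fusion, so tdTomato's size is no obstacle.

Second, I will establish about ten independent fluorescent lines of each, plus empty-vector controls. A loss of signal could conceivably come from the protein or from silencing in a given line, so I must not judge by one culture.

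Third, I will image every line as callus and later as embryos. Cotton's checkpoint is four months, but I will follow grapevine's pace and match embryos by stage. My settings will stay fixed and below saturation.

Fourth, I will subtract the corresponding empty-vector background and calculate each mScarlet line's brightness relative to the tdTomato average at both stages.

If that ratio declines in nearly all lines, I will change reporters. If fading is confined to some lines, I will retain the others. If both proteins fade everywhere, I will investigate expression and imaging before choosing. If mScarlet embryos remain bright, I will keep it and verify it in roots.

I will order enough medium to take about twenty lines and their controls through embryo formation.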